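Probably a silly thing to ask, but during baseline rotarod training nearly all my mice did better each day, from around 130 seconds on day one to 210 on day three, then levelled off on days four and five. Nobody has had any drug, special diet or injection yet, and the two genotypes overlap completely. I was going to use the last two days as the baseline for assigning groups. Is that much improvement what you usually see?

Yes, that is a normal rotarod learning curve. Mice usually improve over the first few days as they learn the task and get used to handling, then level off. Going from 130 to 210 seconds is quite ordinary, and overlapping genotypes give you a good starting point.

Averaging days four and five for each mouse is a sensible baseline. Rank the animals within genotype and sex, then randomise among similar performers, checking that body weights balance too. Keep the rod settings, handler and time of day consistent, and if the next test is weeks away, give everyone a short refresher the day before.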